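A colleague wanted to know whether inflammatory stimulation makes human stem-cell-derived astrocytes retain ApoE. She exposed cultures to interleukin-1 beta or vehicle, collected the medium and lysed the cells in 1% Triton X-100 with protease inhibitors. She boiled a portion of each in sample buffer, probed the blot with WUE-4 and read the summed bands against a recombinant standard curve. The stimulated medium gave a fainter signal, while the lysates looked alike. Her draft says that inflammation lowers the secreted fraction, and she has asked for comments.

The blot supports a change in immunoreactivity. To claim a change in amount, she needs to repeat it after removing sialic acids.

WUE-4 gives less signal from sialylated ApoE than from the same protein after desialylation, and boiling in SDS does not cure this. Secreted ApoE can carry much more sialic acid than the cellular pool, which would make the secreted fraction look too small. If stimulation also increases sialylation, it could produce her entire result. Summing bands merely adds up the under-detected forms, and a recombinant curve cannot correct for sugars that differ between samples.

I recommend the following work on her remaining unboiled material.

1. Take two matched aliquots of every medium and lysate from both groups.
2. Add broad-specificity neuraminidase to one and buffer to the other, and hold both at 37°C for an hour. Keep SDS out until afterward, since it can inactivate the enzyme. O-glycosidase is optional.
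3. Run each pair on one gel, with enzyme alone in a spare lane to test for cross-reactivity. Establish linearity again, because the bands may strengthen.
4. Verify that the slower bands merge into a faster one and that more enzyme or time brings no further increase.
5. Sum the bands and divide digested by mock signal to obtain each gain, G. Multiply the mock treatment ratio by G(stimulated) / G(vehicle).
6. Scale the digested medium and lysate signals to the whole well, giving M and C, and recompute M / (M + C).

The evidence for this effect comes from cultured liver cells, so its size in astrocytes must come from her own pairs. If digestion is complete and all gains match, her original numbers stand. A decrease that persists deserves confirmation by mass spectrometry of unglycosylated peptides, and could still reflect greater reuptake or degradation.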